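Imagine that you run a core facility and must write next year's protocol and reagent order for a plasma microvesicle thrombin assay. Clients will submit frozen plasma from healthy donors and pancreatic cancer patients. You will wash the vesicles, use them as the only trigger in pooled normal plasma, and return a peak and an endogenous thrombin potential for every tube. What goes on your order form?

Most of you would order plain citrated plasma, skip corn trypsin inhibitor and expect that to suffice. But the plasma's tissue factor pathway inhibitor, TFPI, damps weak vesicles. Most healthy samples won't finish their curves, their long lags won't repeat, and you'll have no area to report.

Your protocol must therefore preincubate the pool with TFPI-blocking antibody while still omitting corn trypsin inhibitor. Since pools and antibodies may differ, require a flat vesicle-free blank and a finished weak-sample curve in treated plasma. Cross off phospholipid, which shrinks the group differences your clients want, and put the antibody on the order.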